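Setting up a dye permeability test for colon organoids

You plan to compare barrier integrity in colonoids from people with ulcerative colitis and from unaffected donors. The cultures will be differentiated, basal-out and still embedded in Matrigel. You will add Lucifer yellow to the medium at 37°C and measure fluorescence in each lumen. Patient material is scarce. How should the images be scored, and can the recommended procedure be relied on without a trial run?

The scoring rule needs a trial. Differentiated, basal-out human jejunal enteroids in suspension accumulate this dye while intact, so brightness alone is unsafe evidence of a leak. Even there, results differ among labs, and accumulation is not established in colon, in Matrigel or across donors.

You can rely on the principles behind the controls: EDTA opens calcium-dependent junctions, and lingering outside dye can disguise a leak. You cannot assume that your colonoids will load or that washing will clear the gel.

Using spare wells from each donor, try 100 µM dye for 30 minutes at 37°C, then three dye-free washes containing calcium. Note the proportion of bright lumens and measure them against adjacent gel at 30, 60 and 90 minutes after dye addition. Compare a loaded well given 2 mM EDTA for 30 minutes. If many lumens are dark, image another well in dye before and after EDTA.

Where lumens fill only after EDTA, score exclusion. Where they load and hold until EDTA, score retention, and limit your conclusions to gross disruption.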